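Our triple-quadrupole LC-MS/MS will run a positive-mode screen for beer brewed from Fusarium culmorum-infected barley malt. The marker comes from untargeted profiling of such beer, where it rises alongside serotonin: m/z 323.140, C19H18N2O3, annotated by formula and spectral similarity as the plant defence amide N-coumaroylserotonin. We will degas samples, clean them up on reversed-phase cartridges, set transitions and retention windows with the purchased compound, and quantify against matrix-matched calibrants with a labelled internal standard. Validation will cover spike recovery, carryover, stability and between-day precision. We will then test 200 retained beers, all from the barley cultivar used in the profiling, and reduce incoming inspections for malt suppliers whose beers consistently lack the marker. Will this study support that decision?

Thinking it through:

The formula fits, since protonated C19H18N2O3 comes to about 323.139, and barley can make serotonin amides when infected. But a formula and a similar spectrum do not fix a structure. Isomers containing a serotonin unit can share fragments, and malting, boiling and fermentation give serotonin many chances to react. Rising alongside serotonin would suit such a product as well as it suits the defence amide.

That matters because every validation step uses the purchased compound. If the real marker is an isomer eluting elsewhere, recovery and precision could be excellent while infected beers show nothing in your retention window. Even the right compound can shift, because light converts the trans coumaroyl group to the cis form, which usually separates on a reversed-phase column. Either error would make a poor supplier look clean.

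The retained beers have also kept reacting since bottling. A hydroxyindole bearing a second phenol can oxidise or bind to haze and settle out. An internal standard added at extraction cannot correct for earlier losses, and a routine stability test may cover days rather than months. With an illustrative half-life of three months, a year-old bottle would keep only about 6% of its marker.

Ion suppression and cartridge losses worry me much less, as your labelled standard and matrix-matched calibrants address them. Cultivar differences in the defence response are also covered, because you are using the same barley throughout.

As designed, the study would not justify fewer inspections, because nothing shows that a beer from infected malt would test positive. I am confident of that gap, although the annotation may well prove correct. Before running the 200, co-inject the standard with the original profiling beer and require a single peak with matching ion ratios. Then confirm that beers from independently graded malt lots, including infection near your rejection limit, are classified correctly after storage comparable to your archive. Keep inspections at their present level until both checks pass.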